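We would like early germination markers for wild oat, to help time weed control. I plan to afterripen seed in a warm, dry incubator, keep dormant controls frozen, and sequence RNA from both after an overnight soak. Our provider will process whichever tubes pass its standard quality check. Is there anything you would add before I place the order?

Add a pilot, because that check might reject the very seeds your markers must come from. At least one red rice, imbibed after warm afterripening, germinates fully but has an RNA Integrity Number (RIN) about two units below dormant controls. Wild oat needs its own test.

Extract both soaked lots together. If afterripened seed scores lower, try a second starchy-seed protocol on both, and keep it if the difference disappears. Arrange acceptance of RIN near 6 now. If afterripened samples alone stay at 6–7, sequence everything identically and report your markers with RIN declared as confounded with dormancy status.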